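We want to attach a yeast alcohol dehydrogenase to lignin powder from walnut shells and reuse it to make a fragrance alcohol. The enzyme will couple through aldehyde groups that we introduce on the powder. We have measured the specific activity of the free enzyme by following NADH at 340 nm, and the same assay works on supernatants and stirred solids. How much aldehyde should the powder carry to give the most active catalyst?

The activity of a gram of solid is the product of three terms: the activity offered per gram, the fraction captured (Y), and the fraction still expressed after capture (R).

Y = (offered activity − supernatant activity) / offered activity

R = bound specific activity / free specific activity

On an inert carrier, only reactive groups capture protein. Using fewer limits distortion from multiple bonds and can raise R. Lignin, however, also captures protein on its hydrophobic backbone. Removing aldehydes therefore leaves Y near one while exposing more backbone, which probably harms the enzyme more than extra bonds would. R can fall many times over with no warning from Y. The procedure follows from this.

1. Protect R by starting high, at about 1.5 mmol of aldehyde per gram. If powder allows, include a lower and a higher density, all at 5 mg protein per gram and equal contact time.
2. Isolate the backbone's contribution by reducing some powder with sodium borohydride before adding enzyme. Whatever still binds is held noncovalently.
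3. Calculate Y and R, but choose by activity per gram of washed solid.
4. If Y is high, R is poor and the reduced powder binds strongly, cover the backbone. Incubate the carrier overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, wash, and bind enzyme for one hour in 10 mM phosphate at pH 8.
5. Wash a sample of this ionically bound preparation with 3 M sodium chloride and then ethanol, following the protein on a gel. Release only in ethanol indicates remaining hydrophobic contacts. Check a fresh sample over repeated reactions.

Expect R to stay below about a fifth, and change carrier if it remains negligible after coating. The mechanism is inferred and the evidence on density is thin, so let your own comparison settle the choice.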